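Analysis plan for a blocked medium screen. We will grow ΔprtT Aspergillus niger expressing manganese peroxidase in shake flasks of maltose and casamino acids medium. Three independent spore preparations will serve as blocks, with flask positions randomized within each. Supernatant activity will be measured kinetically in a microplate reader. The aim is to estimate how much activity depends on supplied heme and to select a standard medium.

The contrast between hemoglobin and plain medium will not be interpreted as a heme effect, because heme-free soy protein reproduces or exceeds that gain in a ΔprtT background. Nor will we use hemoglobin minus albumin. Albumin delivers only about half as much activity, so that contrast can suggest heme limitation falsely. Since laboratories disagree on these supplements, we will verify soy's performance in our strain.

Each block will contain a two-by-two factorial of soy (0 or 5 g/L, autoclaved) and fresh unautoclaved hemin (0 or 500 mg/L). A fifth flask will receive 2.5 g/L hemoglobin, filtered at 0.2 μm to avoid the large loss caused by autoclaving.

Rates on days two and four will be corrected by subtracting those of untransformed host cultures in the same media, because heme compounds can mimic the enzyme. Flasks, rather than wells, will count as replicates. The primary contrast is soy minus hemoglobin within blocks, and the secondary is soy plus hemin minus soy. These rank media without identifying a mechanism.

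We will select soy if it equals or outperforms hemoglobin, including hemin only for additional benefit. Failing that, we will select the most productive medium.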